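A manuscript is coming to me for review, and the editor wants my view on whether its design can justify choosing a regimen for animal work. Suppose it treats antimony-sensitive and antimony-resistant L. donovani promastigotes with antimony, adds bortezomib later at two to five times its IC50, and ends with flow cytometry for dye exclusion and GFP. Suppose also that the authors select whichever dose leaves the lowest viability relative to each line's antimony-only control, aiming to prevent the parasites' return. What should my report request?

Each of those percentages comes from counting intact, fluorescent cells on one day and dividing by a control. The resistant control resumes dividing under antimony while the sensitive one stays arrested, which probably skews the comparison. A few dividing cells near the detection limit can repopulate a flask.

So I cannot read a low score as lasting suppression. With this combination, a resistant line can appear almost eliminated and regrow reliably, and a sensitive line can score well yet mostly show no regrowth in three weeks.

I will request absolute viable counts and a washout of independent cultures for every line, dose and schedule, with antimony-only controls. The authors can spin at 1800 × g for 10 minutes, resuspend in drug-free medium at 26 °C, and look weekly for motile promastigotes. They should give the fraction regrown at day 21 and follow negatives for six to eight weeks, as those cultures might only be lagging.

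My recommendation will be major revision, with the choice of regimen deferred until dated regrowth results support it.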